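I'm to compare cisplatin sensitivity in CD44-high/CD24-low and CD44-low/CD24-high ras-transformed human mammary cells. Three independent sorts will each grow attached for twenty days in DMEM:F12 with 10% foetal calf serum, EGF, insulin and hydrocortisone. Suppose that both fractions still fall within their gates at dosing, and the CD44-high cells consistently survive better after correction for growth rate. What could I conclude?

Twenty days separate sorting from testing, and a purified population needn't stay pure while it grows. Attached in serum-free mammosphere medium, these stem-like cells can give rise to epithelial CD44-low/CD24-high cells within two weeks, while the non-stem fraction dies, for reasons unknown. That would wreck my comparison.

But mine will be in the complete serum medium that can sustain both phenotypes for about a month. Results vary among labs, so local confirmation matters, and the profiles at dosing already provide it. I'll run the plan unchanged and, given that result, conclude that this line's stem-like fraction tolerates cisplatin better under these conditions.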